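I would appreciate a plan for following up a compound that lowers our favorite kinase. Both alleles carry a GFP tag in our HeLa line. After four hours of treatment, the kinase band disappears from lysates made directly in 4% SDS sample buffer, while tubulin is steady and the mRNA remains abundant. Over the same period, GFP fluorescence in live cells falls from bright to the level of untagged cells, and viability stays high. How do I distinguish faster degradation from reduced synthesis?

A band can vanish while its mRNA persists either because cells lose the protein or because the lysate fails to recover it. When the only evidence comes from an extract, it is worth comparing SDS buffer with and without 300 mM NaCl first. Your GFP signal also disappears in living cells, where nothing has been extracted. Poor recovery cannot explain that, so keep your buffer and go straight to turnover.

1. Treat cells with vehicle or compound, each with and without a proteasome inhibitor such as MG132. Measure both the band and live fluorescence.
2. Add cycloheximide together with vehicle or compound, and sample from time zero, while the kinase is still easy to detect.
3. Blot for a short-lived protein such as MYC to confirm that both inhibitors worked, and finish before cells start dying.
4. Quantify unsaturated bands relative to tubulin and to time zero.

Faster decay with compound, rescued by MG132, supports proteasomal degradation. Unchanged decay points toward reduced synthesis, which you can test directly by metabolic pulse labeling.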